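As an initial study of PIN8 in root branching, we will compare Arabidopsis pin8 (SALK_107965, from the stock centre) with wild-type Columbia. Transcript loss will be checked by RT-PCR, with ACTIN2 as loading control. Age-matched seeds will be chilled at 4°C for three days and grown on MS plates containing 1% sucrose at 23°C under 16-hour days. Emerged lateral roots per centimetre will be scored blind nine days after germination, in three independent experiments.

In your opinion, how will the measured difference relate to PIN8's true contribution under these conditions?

The comparison measures the effect of everything that distinguishes the two seed stocks. SALK lines can carry additional insertions or rearrangements, which neither RT-PCR nor repeated experiments would expose. To mislead, however, a second lesion would have to be present in much of the stock and shift lateral root density by an amount comparable to the PIN8 effect. The line is already in the Columbia background, and most incidental lesions do not affect branching, so this is possible but unlikely.

The growth conditions also have side effects. Sucrose and light promote auxin production and branching, MS salts supply enough nitrogen to restrain it, and agar contact and plate sealing influence root positioning and ethylene accumulation. Chilling mainly synchronises germination. Both genotypes share these treatments, and none is an obvious substitute for PIN8, so any interaction is part of its contribution under these conditions.

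For the transcript check, abundant ACTIN2 can amplify from cDNA too dilute to reveal weakly expressed PIN8. A missing mutant band is nevertheless informative when the wild type gives a clear product with primers spanning the insertion.

With transcript loss confirmed, the measured difference should be a reasonable estimate, in direction and approximate size, of PIN8's net contribution to emerged lateral root density at nine days. It includes any compensation by other transporters and does not separate initiation from emergence. The design is sound for an initial study, with complementation or a second allele as the natural follow-up.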